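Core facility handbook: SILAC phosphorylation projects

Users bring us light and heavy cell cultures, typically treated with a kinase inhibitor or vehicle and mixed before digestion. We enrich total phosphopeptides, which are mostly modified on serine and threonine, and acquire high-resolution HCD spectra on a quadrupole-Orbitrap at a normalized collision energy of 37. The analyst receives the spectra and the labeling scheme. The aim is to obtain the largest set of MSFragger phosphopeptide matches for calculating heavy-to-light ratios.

Set up the SILAC labels as usual, since the isotopes remain in the fragments. Phosphate mostly dissociates at our energy, which makes the first two steps decisive.

1. Disable variable phosphorylation, and do not keep even one copy as insurance. It generates candidates whose phosphate-bearing ions are mostly absent. A hybrid of variable phosphate and offsets is competitive at energies near 25, but at ours it can be expected to find fewer matches than offsets alone.

2. Choose labile mode and supply the STY-restricted offsets 0, 79.96633, 159.93266 and 239.89899. After the phosphates have left, their combined mass and the backbone ions suffice to identify a peptide, even one that carried three.

3. Activate delta mass localization with −18.01056 as the fragment remainder, to credit ions that have lost phosphoric acid. Drop this value for anti-phosphotyrosine enrichments, where phosphate is retained or leaves as HPO₃.

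4. Enter no diagnostic ions or peptide remainder ions, as neither is needed.

5. Confirm that neutral loss removal is active, because everyday water loss imitates the remainder.

6. Write out mass shifts as variable modifications, then use Percolator and a 1% FDR filter. This reporting option formats the results without adding candidates to the search.

7. Run PTMProphet with lability mode on and the phosphoric acid neutral loss omitted. It places the multiple sites that the search cannot, and the omission keeps dehydrated ions from misleading it.

8. Review some gained spectra for sound backbone and remainder ions, and record unique peptides and confidently placed sites. Users should expect a smaller increase in peptides than in spectra.

The advantage over a hybrid is likely to lie between a few percent and roughly 15%, but the evidence is narrow and does not cover SILAC directly. To check it, or after changing instrument or lowering the energy, search representative files with variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3. Keep the FDR and the three-phosphate limit identical throughout.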